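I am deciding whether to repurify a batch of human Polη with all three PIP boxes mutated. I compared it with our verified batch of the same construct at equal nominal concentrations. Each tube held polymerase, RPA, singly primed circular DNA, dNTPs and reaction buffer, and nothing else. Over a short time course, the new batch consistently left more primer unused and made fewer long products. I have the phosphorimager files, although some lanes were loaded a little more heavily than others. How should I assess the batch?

A hasty comparison of raw band intensities would confuse gel loading with enzyme activity, so normalise within each lane first.

Reduced extension is expected from a good triple PIP mutant when RFC loads PCNA or monoubiquitinated PCNA, apparently obstructing the primer end. Your tubes contain neither clamp nor loader. You are measuring basal synthesis, and a shortfall against the same construct can be read in the usual way, as less active enzyme in the reaction.

1. Subtract background, then divide the signal beyond a fixed product length by the total signal in that lane.
2. Plot this fraction against time, and compare the batches before either approaches a plateau.
3. Recheck concentration and full-length protein content on a stained protein gel.
4. Repeat with fresh dilutions at matched concentrations, making sure both reactions receive the same amount of storage buffer.

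If correcting the concentration removes the gap, relabel the stock and use it. If the new batch remains below the normal replicate range of your verified material, repurify it.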